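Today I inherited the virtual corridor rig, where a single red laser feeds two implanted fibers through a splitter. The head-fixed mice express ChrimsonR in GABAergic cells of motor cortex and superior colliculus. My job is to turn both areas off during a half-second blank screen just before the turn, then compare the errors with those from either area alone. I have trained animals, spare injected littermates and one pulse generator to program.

The usual approach would be to pulse fast enough to shut down both areas, but that could keep cortex inhibited into the turn. I cannot predict recovery from opsin closing and GABA-A decay, because the circuit may take much longer. I could end up calling a steering failure a memory failure.

I will first record each area in awake littermates, using 2 ms pulses at 635 nm and 2 mW per cable tip. My starting guesses are 10 Hz for cortex and 20 Hz for colliculus. Those have little evidence behind them, so I will sweep 5, 10, 20 and 40 Hz, about 20 times each. I need suppression, calculated as 1 − (train rate / baseline rate) from each suppressed unit's spikes, along with firing between pulses and recovery time.

For each area, I want the lowest frequency that gives near silence and releases promptly. The shared laser then gets the lower of the two. If that leaves the colliculus partly active, I will report it that way. My single-area comparisons must use the same settings.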